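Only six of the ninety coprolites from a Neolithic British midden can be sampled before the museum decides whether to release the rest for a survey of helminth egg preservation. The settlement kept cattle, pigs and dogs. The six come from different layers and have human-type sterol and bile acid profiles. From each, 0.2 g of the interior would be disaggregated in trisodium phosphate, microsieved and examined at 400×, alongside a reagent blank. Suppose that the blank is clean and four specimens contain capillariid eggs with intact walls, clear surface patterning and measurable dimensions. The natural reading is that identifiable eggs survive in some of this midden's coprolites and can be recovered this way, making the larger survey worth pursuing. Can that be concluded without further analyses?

The proposed reading requires that the objects are eggs, that they came from within the coprolites, and that six specimens can support a claim of this breadth.

Intact walls, clear surface patterning and measurable dimensions are the features needed to recognise capillariid eggs and separate them from pollen or fungal spores at 400×. Identification to species may be harder, but the claim does not require it.

Laboratory contamination is addressed by the clean blank, and sampling the interior excludes adhering soil. Movement of eggs through the midden deserves a thought, but eggs are non-motile and tens of micrometres long, so later entry into the interiors of four coprolites from different layers is a strained explanation.

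The least secure link is what the eggs say about their hosts. Cattle, pigs and dogs were present, although the sterol and bile acid profiles support a human origin. Even in human faeces, capillariid eggs can come from eating infected animal liver or other offal and pass through without causing infection. That would matter greatly for a claim about human disease. Here, however, an egg that merely passed through the gut demonstrates preservation and recovery just as well as one laid there.

Six specimens, all of human type, cannot give a reliable positive rate for all ninety, and two negative 0.2 g samples do not establish absence. But the reading says only that eggs survive in some coprolites, which four positives establish. How widely and how well they survive is what the survey would find out.

The conclusion follows without further analyses, and this result would justify asking the museum to release the remaining specimens.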